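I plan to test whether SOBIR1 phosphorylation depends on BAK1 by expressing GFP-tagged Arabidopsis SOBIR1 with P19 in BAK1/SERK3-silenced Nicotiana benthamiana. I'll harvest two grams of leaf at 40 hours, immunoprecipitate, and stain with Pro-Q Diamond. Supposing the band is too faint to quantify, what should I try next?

Best answer: You're using a broad intervention to ask a narrow question, and those often damage something you meant to keep, because functions share parts. Structural biologists meet this when prolines intended to block one shape of a herpes protein also cost them the shape they wanted, probably because both need the same straight helix.

What you meant to keep is SOBIR1 itself. Although inactivating its kinase raises its abundance, silencing BAK1 lowers it, so a faint band could overstate the loss of phosphorylation.

Try unsilenced plants next. Co-express SOBIR1 with a neutral control, wild-type BAK1, or untagged dominant-negative D416N or C408Y, at OD600 0.5 each and P19 at 1. Check that receptor levels match, then restain with Sypro Ruby and compare Pro-Q divided by Sypro, which gives phosphorylation per unit of receptor.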